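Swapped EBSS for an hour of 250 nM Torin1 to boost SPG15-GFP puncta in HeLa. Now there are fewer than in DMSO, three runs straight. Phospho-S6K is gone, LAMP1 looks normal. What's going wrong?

Probably nothing is going wrong: an hour of Torin1 drives SPG15 off lysosomes in HeLa, to below the fed baseline. EBSS switches the Rag GTPases to their starved state and releases mTORC1 from lysosomes, whereas Torin1 traps the inhibited kinase there. Phospho-S6K disappears either way. The AP-5/SPG11/SPG15 complex needs both PI3P and the Rags, so trapped mTORC1 may crowd it out, though that mechanism is unproven.

Go back to an hour of EBSS after two or three warm rinses. Rapamycin won't help, as it also removes the puncta. To check in one run, compare DMSO, Torin1, EBSS and EBSS plus Torin1, costaining for mTOR:

- Expect mTOR to stay on lysosomes with Torin1 and disperse in EBSS, opposite to SPG15. Torin1 may also blunt the EBSS response.
- If mTOR disperses with the combination but SPG15 puncta stay low, check PI3P with a 2xFYVE reporter.
- If spot counts fall but the fraction of GFP within the LAMP1 mask holds, neighbouring puncta are merging, so score that fraction instead.

If you want to test the mechanism, knock down RAPTOR, which should prevent the drop if trapped mTORC1 is responsible.

For a bigger window, feed the controls fresh medium an hour or two beforehand. For recruitment without starvation, try expressing GDP-locked RagC (S75N).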